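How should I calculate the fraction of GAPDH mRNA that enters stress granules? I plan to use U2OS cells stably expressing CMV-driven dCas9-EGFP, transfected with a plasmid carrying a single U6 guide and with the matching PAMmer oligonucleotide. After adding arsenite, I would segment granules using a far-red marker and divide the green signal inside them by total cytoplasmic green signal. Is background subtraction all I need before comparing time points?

First put three or six tandem copies of your guide cassette on one mCherry-marked plasmid, and establish that the cytoplasmic green signal reports GAPDH. In this kind of line, one cassette plus PAMmer can give no obvious cytoplasmic labeling, even with a usable spacer. Your fraction could then describe background dCas9, and subtraction cannot recover a label that is missing.

Guide dose can limit how much dCas9 leaves the nucleus, and the cytoplasm-to-nucleus ratio rises with cassette number. Better loading is the likely reason, although extra guide might also free protein from nucleoli without any target binding.

Pilot the tandem plasmid beside your original, each with PAMmer and a non-targeting control of the same copy number. Transfect 500 ng total plasmid per well of a 24-well plate. At 24 hours, measure the ratio and absolute cytoplasmic intensity in mCherry-positive cells. If the control rises equally, the shift is nonspecific.

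Once a construct exceeds its control, check it against GAPDH smFISH with and without arsenite. Calculate your background-subtracted granule fraction only with a construct that passes both checks.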